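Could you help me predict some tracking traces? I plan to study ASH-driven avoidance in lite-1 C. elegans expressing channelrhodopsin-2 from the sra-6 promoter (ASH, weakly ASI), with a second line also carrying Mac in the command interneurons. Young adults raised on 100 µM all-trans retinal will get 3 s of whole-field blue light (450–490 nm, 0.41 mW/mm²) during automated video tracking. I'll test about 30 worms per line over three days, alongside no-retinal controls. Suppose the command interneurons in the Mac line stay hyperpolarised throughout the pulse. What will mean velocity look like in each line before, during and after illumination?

Let's start with what the tracker measures: displacement along the body axis, positive for forward and negative for backward. We need that sign, because speed alone can hide a reversal. A mean near zero could represent either paused worms or a mixture of directions, so we should also inspect individual tracks.

What else could send a worm backward? Blue light itself can, but lite-1 removes most of that response, and a 3 s pulse at this intensity should cause little heating. Without channelrhodopsin activity we would expect nearly flat traces, as the no-retinal controls should show. ASI also gets stimulated, but to mislead us it would have to drive rapid reversals on its own. It expresses weakly and mainly modulates behaviour, whereas ASH connects directly to the backward command circuit, so that is unlikely.

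Now let's add Mac, which the same blue light activates. With the command interneurons held hyperpolarised, ASH can fire but loses its main route to backward movement. If expression includes the forward command cells AVB and PVC, we also lose some forward drive. Slowing during the pulse therefore needn't mean that avoidance is leaking through.

Before illumination, we should draw both lines crawling forward at roughly 0.1–0.2 mm/s. In the channelrhodopsin-only line, velocity should turn negative within about a second, remain negative for much of the pulse, and recover over several seconds afterwards as worms turn and resume forward movement. In the Mac line, that negative trough should be largely absent, with velocity most likely remaining positive but reduced, possibly approaching zero. At light-off, lingering ASH drive or rebound could produce a brief dip from delayed reversals, though that is less certain, before velocity returns to baseline.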